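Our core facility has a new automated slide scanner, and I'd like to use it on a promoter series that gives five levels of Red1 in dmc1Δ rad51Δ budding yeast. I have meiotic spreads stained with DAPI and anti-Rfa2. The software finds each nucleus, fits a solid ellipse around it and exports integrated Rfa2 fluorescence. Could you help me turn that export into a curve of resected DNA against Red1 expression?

Those ellipses can enclose large RPA clumps in DAPI-poor regions. Clumps become more common as Red1 falls and occur even without resection, so they could create your curve by themselves.

Scan rad50S versions of each strain, which make breaks but cannot resect them. Use those images to set clump cutoffs by area and low DAPI. Report clump frequency separately, and sum background-subtracted Rfa2 only on chromatin outside clumps, keeping the affected nuclei. The rad50S values should approach baseline. This masking is unvalidated, so establish tract lengths with a hotspot Southern blot.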